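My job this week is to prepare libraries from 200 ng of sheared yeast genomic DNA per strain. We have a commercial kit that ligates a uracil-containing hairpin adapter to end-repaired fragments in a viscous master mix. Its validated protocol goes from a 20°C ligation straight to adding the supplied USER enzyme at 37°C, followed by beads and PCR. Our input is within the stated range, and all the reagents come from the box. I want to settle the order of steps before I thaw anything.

A hairpin that needs opening makes me stop and consider what the enzyme will be sitting in. I know of trouble when single-stranded cDNA is ligated with T4 DNA ligase and PEG, heat-inactivated, and then given Thermolabile USER II without cleanup. Only about one ligated molecule in ten gets cut there, even though free adapter is cut well in ligation buffer. For that workflow I would run a column first and digest in fresh buffer.

Is that what I have? It is not. My ligation is never heat-inactivated before digestion, and, more decisively, the manufacturer has validated direct addition with this adapter, this mix and this enzyme. The reason for the inhibition in the cDNA workflow is unknown, so I have no grounds to assume that every viscous ligation mix causes it. An additional purification would cost me time and some DNA for no expected benefit.

I will add the supplied enzyme directly to the ligation, incubate as the manual specifies, do the bead cleanup, and use the recommended cycle number for 200 ng.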